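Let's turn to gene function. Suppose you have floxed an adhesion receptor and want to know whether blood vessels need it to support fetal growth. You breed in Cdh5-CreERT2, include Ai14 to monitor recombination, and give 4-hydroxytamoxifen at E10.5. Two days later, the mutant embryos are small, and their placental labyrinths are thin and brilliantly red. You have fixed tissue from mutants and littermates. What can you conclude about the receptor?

You cannot yet blame endothelium, because this driver acts on both sides of the placental barrier. Walk across it with me, starting in maternal blood. Sinusoidal giant cells show label. So does the first syncytiotrophoblast layer. The second layer is dark. Then we reach red fetal endothelium and, inside the vessels, blood progenitors, roughly seven tenths of them red. A trophoblast defect could therefore explain your small embryos.

Here is what you do. Stain the first layer with MCT1 and the second with MCT4, and separate them on a confocal. MCT4 by itself would falsely reassure you. Recognize giant cells by their large nuclei, and locate endothelium with Endomucin on the next section.

Now comes the decisive part. Test for loss of the receptor in each population, using a validated antibody or a probe against the floxed exon, with littermates for comparison. Ai14 recombines so readily that red never proves your gene was deleted. This labeling map also has only modest support, so let your own staining decide. If trophoblast has lost the receptor, your conclusion must allow for its contribution.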